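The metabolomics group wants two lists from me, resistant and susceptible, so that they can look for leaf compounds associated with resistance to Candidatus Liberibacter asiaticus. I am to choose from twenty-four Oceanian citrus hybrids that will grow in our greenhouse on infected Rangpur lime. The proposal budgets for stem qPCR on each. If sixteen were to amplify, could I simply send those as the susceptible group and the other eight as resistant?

Their whole comparison depends on my labels, and stems won't give me the right ones. An Oceanian scion on this rootstock can test positive in the stem, tip included, with negative leaves, negative regrowth and no transmission from its budwood. I could be putting resistant plants among the sixteen and blurring the chemical differences they hope to find.

So I need to budget for more. I'll verify rootstock infection, include sweet orange controls, and test midribs on their own over 24 months. From each hybrid I'll graft two 3–5 cm shoot ends onto healthy sweet orange, tip-prune those recipients at three months, and test their leaves at one and two years.

Order matters, because forcing regrowth removes the foliage the chemists need. I'll freeze their samples first, then cut to 5 cm above the union and test 5–10 fresh leaves at 30 days.

I'll tell the group today that the lists will come from leaves, regrowth and transmission. Stem-only plants stay, and those negative on all three go on the resistant list.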